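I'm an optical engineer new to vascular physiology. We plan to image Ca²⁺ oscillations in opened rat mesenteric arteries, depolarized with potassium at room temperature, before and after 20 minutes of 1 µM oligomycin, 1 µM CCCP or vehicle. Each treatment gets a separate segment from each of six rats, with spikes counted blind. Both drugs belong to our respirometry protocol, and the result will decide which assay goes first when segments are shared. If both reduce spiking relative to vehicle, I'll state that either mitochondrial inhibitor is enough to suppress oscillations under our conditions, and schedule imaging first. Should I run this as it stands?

The intended claim is that each drug, given alone, reduces oscillations under these conditions. Oligomycin blocks ATP synthase and generally preserves the mitochondrial potential, whereas CCCP dissipates that potential and can make the synthase consume ATP. Those differences, and CCCP's possible effects on cellular pH, would complicate a claim about mechanism, but neither the proposed statement nor the scheduling decision needs one.

Delivery seems adequate. An opened mesenteric artery is tens of micrometres thick, so a small molecule diffusing at around 100 square micrometres per second crosses it in tens of seconds. Membrane partitioning and room temperature will slow the onset, particularly for oligomycin, but twenty minutes leaves a reasonable margin. Incomplete inhibition or compensation by glycolysis would tend to hide an effect, so neither would undermine a positive result.

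Bleaching, dye loss and rundown during sustained depolarization can all develop over twenty minutes. However, the vehicle segments experience the same interval, and comparing changes from baseline accounts for that drift. High potassium also largely fixes the membrane potential, limiting indirect suppression through the opening of ATP-sensitive potassium channels. A drug might replace spikes with a sustained calcium plateau, but that would be visible in the recordings and would still count as a loss of oscillations.

Separate segments prevent one inhibitor's lingering action from being credited to the other, and blind counting limits scoring bias. Six rats, each providing its own control and treated as the unit of replication, should reveal a large, consistent reduction, although a subtle one could be missed. Finally, oligomycin washes out poorly, so suppression would be a sound reason to image shared tissue before respirometry.

None of these concerns is likely to overturn the limited conclusion proposed. Run the experiment as it stands, and if both drugs reduce spiking relative to vehicle, make that statement and schedule imaging first.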